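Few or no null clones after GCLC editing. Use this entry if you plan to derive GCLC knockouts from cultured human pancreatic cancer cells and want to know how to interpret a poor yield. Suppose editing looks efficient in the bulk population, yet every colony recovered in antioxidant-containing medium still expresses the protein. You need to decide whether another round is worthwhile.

Concluding that null clones cannot be grown would mistake a medium problem for an absolute limit. Unsupplemented GCLC knockouts of these cells mostly die within four days, partly through caspases. Vitamin E and N-acetylcysteine do not stop this, so those media favor cells that retain the enzyme.

**Remedy.** Sort 24 hours after transfection into DMEM with 7.5% FBS, freshly dissolved 3 mM reduced glutathione and 100 µM β-mercaptoethanol. This largely prevents the death. Allow for slow growth, and confirm clones by sequencing and immunoblotting. Judge cloning media by colonies, because glutathione alone sustains short-term growth while producing almost none.

**Check.** Results differ between laboratories. Stain recovered knockouts with propidium iodide after 72–96 hours in unsupplemented medium, the remedy medium, or 10 µM vitamin E, including an xCT knockout as a rescue control. Expect only the remedy medium to protect the GCLC clones. If vitamin E also does, verify lipid peroxidation with BODIPY C11 and add ferroptosis protection.

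**Action.** Repeat the editing, with both supplements already in the collection plates.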